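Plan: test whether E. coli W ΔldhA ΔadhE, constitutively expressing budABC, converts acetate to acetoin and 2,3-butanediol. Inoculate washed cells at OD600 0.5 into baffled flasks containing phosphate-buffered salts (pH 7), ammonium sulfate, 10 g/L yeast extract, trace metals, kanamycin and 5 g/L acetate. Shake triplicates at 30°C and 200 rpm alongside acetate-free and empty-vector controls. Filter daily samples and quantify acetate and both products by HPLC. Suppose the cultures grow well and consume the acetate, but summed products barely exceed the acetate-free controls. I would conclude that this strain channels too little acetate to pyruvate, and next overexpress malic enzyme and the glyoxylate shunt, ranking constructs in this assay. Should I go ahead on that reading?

Let's follow the carbon. We supply 5 g/L acetate alongside 10 g/L yeast extract, which contains roughly twice as much carbon. Its alanine, serine and aspartate reach pyruvate readily, so the cells can grow and make acetoin without using acetate. Acetate disappearance tells us it was taken up, but it could have been respired or built into biomass.

Does the acetate-free control rescue the reading? Only partly. Subtraction assumes that yeast extract is used identically in both flasks, yet acetate changes growth, energy supply and pH. A modest real conversion could be hidden by a fall in product from yeast extract. Equally, an increase could mean that acetate merely spared amino acids. This carries into the ranking, because malic enzyme could draw more pyruvate from aspartate and glutamate, rewarding a construct for the wrong reason.

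We might worry that aeration favours acetoin over butanediol, but summing them covers that. Serious acetate toxicity is unlikely given the good growth, and product above the empty-vector control would show that budABC works. Product loss between daily samples is possible, although closer sampling alone would not reveal where the carbon came from.

Poor pyruvate supply remains plausible, since net synthesis from acetate needs the glyoxylate shunt. However, abundant amino acids reduce the need for that route, so low flux could reflect the medium as much as the strain.

I am fairly confident that this assay risks misleading us about both the bottleneck and the best construct, so we should make two changes before cloning. First, we move to defined acetate medium, with only a small, known supplement if growth requires it. Second, we feed carbon-13 acetate and measure product labelling by mass spectrometry. If acetate is consumed but little labelled product appears, the proposed overexpression becomes a reasonable next test.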